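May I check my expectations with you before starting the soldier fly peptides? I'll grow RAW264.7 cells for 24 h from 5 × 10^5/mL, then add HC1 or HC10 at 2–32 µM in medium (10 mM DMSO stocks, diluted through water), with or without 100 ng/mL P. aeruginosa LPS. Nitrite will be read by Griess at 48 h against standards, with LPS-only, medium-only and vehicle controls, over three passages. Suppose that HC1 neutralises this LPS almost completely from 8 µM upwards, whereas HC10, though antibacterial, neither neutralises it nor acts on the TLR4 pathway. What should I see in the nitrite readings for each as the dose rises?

With HC1, nitrite should fall as the dose rises, levelling off near the medium-only baseline from 8 µM. With HC10, it should stay around the LPS-only value throughout. Neutralised LPS can't trigger TLR4 and induce nitric oxide synthase, whereas antibacterial activity does nothing against purified LPS. Neither peptide alone should raise nitrite.

Could dying macrophages fake a drop? That would take substantial damage, and insect antibacterial peptides of this kind generally spare cholesterol-rich mammalian membranes at these doses. Your DMSO peaks at only 0.32%, which the vehicle control covers. Besides, neutralisation already leaves HC1 almost no signal to remove by 8 µM, so I'd expect those two shapes.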